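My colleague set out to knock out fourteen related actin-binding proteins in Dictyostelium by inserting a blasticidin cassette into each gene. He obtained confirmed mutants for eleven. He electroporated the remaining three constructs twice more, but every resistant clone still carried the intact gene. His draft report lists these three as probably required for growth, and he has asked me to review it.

Change those three entries to "undetermined" and leave them out of the count of required genes. A construct that targets poorly will do so at every electroporation, so the repeats cannot separate technical failure from lethality. Where relatives can cover for one another, few genes are essential, and most missing mutants may be perfectly viable. Look for verified knockouts elsewhere. Otherwise, inactivate each gene conditionally, confirm the loss and compare growth with untreated controls. Call a gene essential only if its verified inactivation stops the amoebae from multiplying.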